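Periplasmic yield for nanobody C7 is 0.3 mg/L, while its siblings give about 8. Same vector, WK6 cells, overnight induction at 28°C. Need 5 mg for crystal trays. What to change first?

Lower the induction temperature first, since C7 probably folds less well than its siblings. Try 50 mL cultures in TB at 18 to 20°C overnight with 0.1 mM IPTG, alongside your usual conditions.

Blot whole cells, periplasmic extract, the remaining pellet and medium for the tag. Protein in the pellet suggests aggregation or poor export, which slower expression often helps. Protein in the medium has leaked and can be purified from there. If there's little anywhere, resequence the plasmid. Look especially for an amber codon, which reads through in TG1 but terminates in WK6, and compare with the siblings for odd cysteines or framework substitutions worth reverting.

If you reach 1 mg/L, just grow 8 L, allowing for losses on size exclusion, and extract each pellet twice. Otherwise, move to a cleavable His-SUMO fusion in SHuffle T7, or to secretion from Pichia or Expi293 cells if C7 has a second disulfide. Check that a small batch is monomeric before scaling up.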